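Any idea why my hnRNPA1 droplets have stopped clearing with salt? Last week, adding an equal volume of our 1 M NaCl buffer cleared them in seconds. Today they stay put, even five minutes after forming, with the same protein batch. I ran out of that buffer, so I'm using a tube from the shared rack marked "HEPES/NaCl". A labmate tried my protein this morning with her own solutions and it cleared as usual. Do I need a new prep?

No, you almost certainly don't need a new prep. Your protein cleared normally with your labmate's solutions this morning, so the likely culprit is the tube from the shared rack. "HEPES/NaCl" could easily be an ordinary buffer with 150 mM salt. If your droplets form at around 100 mM, an equal volume of 1 M takes them to 550 mM, whereas that tube would only take them to 125 mM.

Borrow her high-salt buffer or make a fresh batch to your usual recipe. For 10 mL at 1 M, you need 2 mL of 5 M NaCl or 0.58 g of solid, plus your usual buffer components at the usual pH. Then split one fresh droplet sample three ways, and add an equal volume of the known 1 M buffer to one, the shared buffer to another and your droplet buffer to the third as a dilution control. If only the known buffer clears them, you have your answer and can carry on. You can also add it to a sample that has just refused to clear, which should rescue it if it's still fresh.

If the known buffer fails too, look at the solutions you use to form the droplets, since those also differed in her test. Check the pH and whether any PEG or RNA has been added or changed, because these can shift how much salt it takes. Swap in her solutions one at a time to find the one responsible, and remake it. Do the comparison at the same temperature and within a few minutes of forming the droplets, as hnRNPA1 condenses more readily in the cold and becomes harder to dissolve as it ages.

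Repeat anything else you did with the shared tube today, since you don't know what conditions those samples ended up in. When you make the replacement, put the concentrations, pH and date on the label and keep a spare aliquot.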